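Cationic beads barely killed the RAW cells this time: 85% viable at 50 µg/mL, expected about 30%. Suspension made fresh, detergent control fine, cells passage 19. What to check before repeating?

My first suspect is serum, since a new lot or higher percentage can mask the beads' charge. Next is cell density, as overgrown RAW cells receive less per cell. Compare both with your last good run, and recheck the dilution and exposure time.

Then check the stock, because a fresh dilution will not rescue beads that have frozen, aged or aggregated. Resuspend by vortexing and measure size and zeta potential in dilute salt, expecting a clearly positive value. If you sonicated the beads in serum-containing medium, which can aggregate aminated polystyrene, size that preparation against one that was only vortexed.

Repeat with 25, 50 and 100 µg/mL in usual and reduced serum, at usual and half density, with matched untreated wells. Killing restored by either change suggests the beads are still active. If all remain weak, try another bead lot and an earlier vial of cells, though passage 19 alone is less likely.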